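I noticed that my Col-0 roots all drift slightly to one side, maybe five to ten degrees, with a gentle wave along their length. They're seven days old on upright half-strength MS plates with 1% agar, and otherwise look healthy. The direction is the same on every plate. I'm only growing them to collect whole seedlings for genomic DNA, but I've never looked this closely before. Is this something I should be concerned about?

No, this is normal. Arabidopsis roots commonly wave and slant as they grow along an agar surface, because the tip twists slightly as it elongates while gravity and friction keep adjusting its course. That twist has a consistent handedness, which is why every plate shows the same direction. Col-0 skews less than accessions such as Ws or Ler, and five to ten degrees is unremarkable.

The amount varies with the firmness of the agar and the angle of the plate, and leaning plates backward makes the waves more obvious. None of this affects the yield or quality of your genomic DNA, so there is no need to change anything or resow.

You can harvest now, or wait until days ten to fourteen if you want more tissue. Lift the seedlings gently with forceps and leave the agar behind, since it adds polysaccharides that can interfere with the extraction and later enzyme reactions. If any clings to the roots, rinse them briefly in water.

Blot the seedlings dry, put about 50 to 100 mg in each tube for a standard CTAB or column prep, and freeze them in liquid nitrogen. They will keep at minus 80 °C until you are ready. If you use a bead mill, add the beads before freezing so the tissue doesn't thaw while you reopen the tubes.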